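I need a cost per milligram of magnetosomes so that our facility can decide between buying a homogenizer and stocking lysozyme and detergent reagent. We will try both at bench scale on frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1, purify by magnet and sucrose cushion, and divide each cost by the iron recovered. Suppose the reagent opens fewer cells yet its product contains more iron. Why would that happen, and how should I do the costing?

Expect that outcome. At roughly 90% lysis, the enzymatic product contains more iron than a mechanical one, and it retains whole cells even after ten magnetic washes and 60% sucrose.

Those cells may supply the excess, through unreleased crystals plus other iron, since magnetite is only about 25–45% of a cell's iron. An untested alternative is that membrane damage makes released magnetosomes clump and collect better. Don't discount the reading by percent lysis, because you could be discarding real product.

Your risk is that trapped iron makes the reagent look cheap, so check the denominator first:

1. Measure iron per cell in the starting culture.
2. Disperse both products and count cells using phase contrast plus a DNA stain, checking recovery of a known cell spike.
3. Multiply the counts by iron per cell to see the most that cells could explain.

If that is minor beside the iron gap and no clumps could hide cells, cost both routes on iron as measured. Otherwise, re-extract mechanically, with one cold pass at 10 kpsi, and budget from that yield.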